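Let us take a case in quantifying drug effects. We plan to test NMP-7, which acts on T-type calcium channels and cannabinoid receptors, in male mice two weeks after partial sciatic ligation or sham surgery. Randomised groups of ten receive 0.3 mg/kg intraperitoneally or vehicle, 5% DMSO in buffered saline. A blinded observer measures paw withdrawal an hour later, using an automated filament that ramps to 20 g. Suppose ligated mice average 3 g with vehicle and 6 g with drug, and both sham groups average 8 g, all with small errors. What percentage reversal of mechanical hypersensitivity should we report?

I start with what a percentage reversal needs: an injured baseline, a normal reference, and a withdrawal response that reflects sensitivity in both. Here ligation lowers the threshold from 8 g to 3 g, a deficit of 5 g, and the drug restores 3 g of it.

The filament method relies on an animal that can lift its paw promptly. Because the force rises with time, a sluggish mouse would register a higher threshold, and both cannabinoid agonism and T-type channel block can cause sedation or motor impairment. To explain this result, the delay would have to be worth about 3 g of ramp. A general delay of that size should also push treated shams towards 11 g, yet they remain at 8 g with small errors. I could imagine impairment confined to the injured limb, but nothing here suggests it, and the sham result makes general slowing an unlikely explanation.

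I also ask whether an instrument of the kind widely used on rats has a suitable range for mice. A ceiling could conceal a drug effect in the shams and undermine the argument I just made. However, 8 g is well below the 20 g limit, and 3 g is comfortably measurable. These are direct force readings from a continuous ramp, so I have no need for the logarithmic treatment associated with graded hand-held filaments. The 20 g limit is only an instrument setting, and using it as the target would give about 18% of maximum possible effect, which answers a different question.

I would report 60% reversal of mechanical hypersensitivity, calculated as 100 × (6 − 3)/(8 − 3), one hour after 0.3 mg/kg intraperitoneally. I would give it with a confidence interval and the four group means, noting that the drug did not change sham thresholds.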